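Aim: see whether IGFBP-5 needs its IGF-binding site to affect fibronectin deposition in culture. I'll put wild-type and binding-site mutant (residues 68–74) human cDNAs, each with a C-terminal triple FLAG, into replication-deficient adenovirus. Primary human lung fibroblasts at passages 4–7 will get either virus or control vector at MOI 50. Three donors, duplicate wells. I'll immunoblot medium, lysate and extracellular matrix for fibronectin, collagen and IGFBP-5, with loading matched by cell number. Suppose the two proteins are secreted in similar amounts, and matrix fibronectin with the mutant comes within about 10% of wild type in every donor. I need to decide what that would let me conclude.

A fibroblast takes up the vector within hours, begins secreting tagged IGFBP-5 over roughly the next day, and then assembles fibronectin while that protein accumulates around it. Wild-type protein captures IGF from the cell or any serum, whereas the mutant largely leaves it free but retains its separate matrix-binding region. The harvested matrix records this whole exposure.

The cell also responds to viral entry and deposits fibronectin unprompted, so two matching lanes could mean that neither protein did anything. The control vector settles this: both must exceed it by a margin well beyond blot variation.

The mutant might also retain some IGF binding when overexpressed. However, the usual substitutions in this hydrophobic patch reduce affinity by orders of magnitude, so residual binding is unlikely to reproduce a nearly full response in all three donors at similar secretion levels. The cell still makes its own IGFBP-5 as well, but that is also present in the controls and should be a small share of the total at MOI 50. It would have to rise substantially to account for the mutant's effect, and the IGFBP-5 blot should reveal that as a band below the tagged protein.

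Provided wild type clearly raises matrix fibronectin over control vector, the result would support the conclusion that IGFBP-5 does not need an intact IGF-binding site to promote fibronectin deposition in these fibroblasts under overexpression. A 10% difference is within ordinary immunoblot variation, so a small contribution remains possible. The conclusion concerns binding by IGFBP-5 and does not show that IGF receptor signalling is dispensable.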